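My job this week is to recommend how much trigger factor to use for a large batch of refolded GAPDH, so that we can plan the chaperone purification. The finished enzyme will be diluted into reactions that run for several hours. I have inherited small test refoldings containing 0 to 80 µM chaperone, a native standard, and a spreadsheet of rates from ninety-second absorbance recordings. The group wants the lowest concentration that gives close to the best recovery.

A recommendation taken straight from that spreadsheet could call for too little chaperone. Subunits held by trigger factor may be nearly native, but they only work once assembled. Chaperone carried into the cuvette keeps recapturing them, so ninety seconds misses more of the recoverable activity as the dose rises. Our long reactions should give those subunits time to assemble, so I need to count them.

1. I'll run the 80 µM sample first, reading every 15 seconds for 30–60 minutes. That duration is only a starting guess. Acceleration can continue beyond ten minutes, and I must record well past its end.
2. I'll assay the series with identical enzyme concentration and dilution, since assembly depends on concentration. I'll supply enough substrate to outlast the lag and start reading immediately.
3. I'll slide a window along each trace, wide enough to smooth noise, and fit the steepest sustained linear segment wherever it falls. This matters most for ranking the doses.
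4. I'll compute yield (%) = 100 × (steepest sample slope − blank slope)/(steepest native slope − blank slope), with equal enzyme amounts.
5. I'll list each lag separately, as the time when the fitted line crosses the starting absorbance.
6. I'll extend any run that is still accelerating. If substrate loss or product buildup intervenes, I'll mark that yield as a lower bound.

Before trusting the numbers, I'll check that the lag grows with chaperone and shrinks with more enzyme at a fixed chaperone ratio. Activation should take roughly ten minutes, against over an hour for refolding from denaturant. Similar times would suggest fresh folding in the cuvette. Protease resistance can tell me whether the bound protein is already nearly native.

Then I'll plot yield against dose and recommend the lowest concentration near the maximum. I won't dismiss any remaining decline at large excess, since delayed assembly may not explain all of it.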